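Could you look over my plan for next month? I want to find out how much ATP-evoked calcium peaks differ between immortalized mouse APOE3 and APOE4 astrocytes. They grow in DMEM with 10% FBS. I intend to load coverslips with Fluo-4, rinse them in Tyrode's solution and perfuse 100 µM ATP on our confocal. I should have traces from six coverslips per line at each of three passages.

Replace the Tyrode's with medium containing 10% FBS. Serum lipoproteins keep APOE3 peaks low, through a molecule not yet identified. After just 2-5 minutes without them, APOE3 peaks reach the level of APOE4 peaks, which do not move. Your rinse would therefore wipe out a difference of about 2.5-fold.

1. Prepare DMEM with 10% FBS, conventionally phenol-red-free and at pH 7.4. Use it for all rinses, the perfusion reservoir and the ATP dilution. Serum-free B27 medium and lipoprotein-deficient serum both hide the difference, so neither can stand in.
2. After loading, rinse two or three times and leave the cells in this medium for 20-30 minutes to de-esterify the dye.
3. Record the resting fluorescence, F0, add 100 µM ATP, and calculate (Fpeak − F0)/F0 after background subtraction.
4. Give sister coverslips 2-5 minutes in Tyrode's before recording. Return some to complete serum for five minutes first, which brings APOE3 peaks back down.

Calculate your genotype difference from the coverslips kept in serum throughout, and report the Tyrode's group separately as lipid withdrawal.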